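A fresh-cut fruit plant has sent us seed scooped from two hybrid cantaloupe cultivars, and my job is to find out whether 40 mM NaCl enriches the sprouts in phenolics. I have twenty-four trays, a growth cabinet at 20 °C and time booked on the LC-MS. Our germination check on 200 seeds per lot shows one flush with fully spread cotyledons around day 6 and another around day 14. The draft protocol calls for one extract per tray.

My instinct was to put both flushes in one tube, since they meet the same harvest criterion. But matching cotyledons do not guarantee matching chemistry. The flushes could differ severalfold in a phenolic class, outweighing the salt effect, and a strong response in one could be diluted by the other. Total phenolics might give me no warning.

So I need two extracts per tray. I will sow enough to get about 0.1 g of dry tissue from the smaller flush, give salted trays an extra day or two, and take only sprouts at full expansion, counting and discarding overgrown ones. Each flush gets its own count, weight and freeze-drying tube.

Flush then joins salt and cultivar in my model, with all interactions and tray as a random effect. For every compound and class, I will compare salted early sprouts with control early sprouts, and late with late. I will also report each flush's share of dry mass, since salt may change it.

This rests on little evidence, and cultivars can behave oppositely. I would only merge future picks if my own flushes showed similar profiles and responses.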